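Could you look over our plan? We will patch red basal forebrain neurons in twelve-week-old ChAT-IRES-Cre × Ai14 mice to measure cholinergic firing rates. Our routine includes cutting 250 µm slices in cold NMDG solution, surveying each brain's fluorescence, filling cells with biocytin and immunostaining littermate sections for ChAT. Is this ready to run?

You are choosing adult cells by a permanent mark. Such marks can mislead when other cell types switch on the identifying gene early in life and stay labeled afterward. That is probably why a Vgat-IRES-Cre cross can label most cholinergic neurons here, making adult viral labeling preferable for that driver.

Your driver is ChAT, however, and in this region its Ai14 cross usually labels almost exclusively cholinergic cells, about as specifically as virus does. Go ahead with the cross.

Results vary among labs and animals, and your routine already supplies the checks that either method needs. Exclude brains with obvious off-target fluorescence, and confirm that at least 95% of red cells in the recording region stain for ChAT.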